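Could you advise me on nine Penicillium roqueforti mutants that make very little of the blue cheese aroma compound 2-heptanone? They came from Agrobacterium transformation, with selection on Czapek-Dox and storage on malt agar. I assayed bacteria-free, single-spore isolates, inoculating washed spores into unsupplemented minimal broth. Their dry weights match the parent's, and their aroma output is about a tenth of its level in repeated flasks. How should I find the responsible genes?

Most people would map the insertions first, and that is right here. Nutritional mutants can slip through minimal selection and collect among hits when poor growth lowers the reading. Your purified strains reach parental biomass without supplements, so starvation does not explain their weak aroma, and nutrient rescue tests are unnecessary. Recover the insertion flanks, check copy number, and prioritize genes hit independently or plausibly involved in fatty acid metabolism. Then confirm each candidate by complementation or a fresh deletion, measuring 2-heptanone alongside the parent under your existing conditions.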